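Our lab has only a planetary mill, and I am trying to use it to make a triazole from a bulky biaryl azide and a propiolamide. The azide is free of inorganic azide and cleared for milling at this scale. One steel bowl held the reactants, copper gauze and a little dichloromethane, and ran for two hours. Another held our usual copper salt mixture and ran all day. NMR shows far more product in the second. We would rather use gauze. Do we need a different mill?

Keep the mill for now, and give the gauze sodium ascorbate and more time. Metallic copper can benefit from this reductant even though it must be oxidized to become active. With crowded substrates, a brief run without it may deliver only a small fraction of the attainable product. Your bowls also ran for different times, so they cannot rank the catalysts.

1. Wash the gauze with 1 M HCl, water and acetone, dry it, and cut 5 mm squares.
2. Combine alkyne, 1.5 equiv azide, **1.0 equiv sodium ascorbate** and gauze weighing eight times as much as the alkyne. Add about 0.23 µL dichloromethane per milligram of solids, counting the gauze.
3. Run gauze without ascorbate and your salt mixture at identical settings.
4. Quantify each by internal-standard NMR after **3, 6 and 8 h** of actual milling, extending the run while conversion grows. Check the gauze for etching too.

These conditions rest on limited small-scale experience at 30 Hz, which has no simple planetary equivalent. Stay within your cleared speed and let your own curves set the duration.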